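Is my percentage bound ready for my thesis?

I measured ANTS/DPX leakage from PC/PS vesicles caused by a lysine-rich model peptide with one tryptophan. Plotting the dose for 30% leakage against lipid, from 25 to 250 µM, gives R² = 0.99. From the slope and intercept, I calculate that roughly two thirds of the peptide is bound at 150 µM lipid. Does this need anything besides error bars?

It needs an independent measurement of free peptide. Your R² shows that the line predicts doses well, but binding parameters inferred from leakage remain apparent. The partition coefficient can exceed the fluorescence one severalfold, enough to make a mostly free peptide look mostly bound. Support for that pattern is still slim, so test it instead of rescaling your answer.

Repeat your incubations without dye or quencher, keeping everything else the same. Collect full emission spectra under stirring, exciting at 280 nm, and subtract lipid-only spectra. Fit a peptide standard in buffer to a log-normal curve. Now describe each sample as the sum of two such curves, one with the standard's position and width and one fully adjustable. The second should peak around 330–335 nm if the tryptophan is buried.

Divide the first curve's amplitude by the standard's and multiply by the standard's concentration to get free peptide F. Your percentage is 100(P − F)/P, where P is total peptide.

Do this across your doses and lipid levels, including 150 µM, and interpolate. A single coefficient can miss rises and dips along either axis.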